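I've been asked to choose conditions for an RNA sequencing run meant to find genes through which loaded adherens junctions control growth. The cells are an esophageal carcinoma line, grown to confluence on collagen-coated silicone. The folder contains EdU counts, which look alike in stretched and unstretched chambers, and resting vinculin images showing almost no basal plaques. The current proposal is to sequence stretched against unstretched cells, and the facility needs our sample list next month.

Before ordering libraries, I need conditions that expose the junctional effect. The membrane also pulls on matrix adhesions, which can activate FAK and promote proliferation. Flat EdU counts could therefore reflect two opposing signals, and sequencing would mix their targets. Scarce vinculin plaques at rest don't exclude this.

The essential choice is to block FAK throughout, including in the knockdown. Otherwise there may be no decrease for knockdown to remove.

1. I'll pair static and stretched chambers for vehicle, FAK inhibitor, inhibitor with control siRNA, and inhibitor with α-catenin siRNA.
2. I'll grow the cells at confluent density for about 40 hours in DMEM with 10% serum and normal calcium.
3. Two hours before stretch, I'll add PF-573228 to all inhibitor chambers, static ones included, and leave it in. Starting from 10 µM, I'll find the lowest dose that blocks the FAK response while preserving attachment and measurable proliferation.
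4. I'll hold 20% uniaxial stretch for six hours, then for two more with 10 µM EdU.
5. In parallel chambers, I'll image basal FAK phospho-Tyr925 to see whether stretch raises it and the drug prevents that.
6. For each group and experiment, I'll calculate R = stretched EdU-positive fraction / static EdU-positive fraction, then compare log R across at least four independent experiments.

Masking predicts R near one in vehicle, below one with inhibitor, and back near one when α-catenin is also depleted. If I see that, I'll sequence static and stretched samples from both siRNA groups under inhibitor, looking for responses that require α-catenin. If neither FAK nor EdU responds, I'll check that strain reaches the cells.

The evidence for cancellation is narrow, and other labs' findings are mixed, with junctional load promoting growth in some epithelia. I'll confirm our direction with a second way of blocking FAK before submitting samples.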